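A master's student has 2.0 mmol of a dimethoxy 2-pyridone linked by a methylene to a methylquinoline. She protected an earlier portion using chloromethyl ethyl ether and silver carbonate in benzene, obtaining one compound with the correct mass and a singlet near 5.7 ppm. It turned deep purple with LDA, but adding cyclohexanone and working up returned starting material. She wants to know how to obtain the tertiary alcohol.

**Question 1. What should she check before changing the lithiation?**

She should check which atom carries the protecting group. Silver in a non-polar solvent directs ordinary alkyl halides to oxygen, but with chloromethyl ethyl ether it can give only the N-isomer. Both isomers have the same mass and can show that singlet. The protecting group's methylene carbon distinguishes them, appearing near 91 ppm on oxygen and at an expected 71–78 ppm on nitrogen. HMBC correlations from its protons to both carbons flanking nitrogen confirm N-attachment. The purple colour is no reassurance, because the N-isomer can form a coloured anion that does not add, presumably through excessive stabilisation.

**Question 2. If the group is on nitrogen, how should she protect the remaining pyridone?**

She should omit silver and use an amine base in DMF, since less polar solvents favour nitrogen. For a trial, she dissolves 0.30 mmol in 1.0 mL of dry DMF. In a fume hood, she adds diisopropylethylamine (0.60 mmol), followed by chloromethyl ethyl ether (0.90 mmol), a volatile carcinogen. After about 3 hours at room temperature, she adds water, extracts with ethyl acetate and measures the crude isomer ratio by NMR. She then separates the isomers on silica, beginning with 9:1 hexanes/ethyl acetate, and confirms the O-ether by carbon NMR. Oxygen may be favoured about fourfold. If it is not, solvent polarity is the first thing to vary.

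**Question 3. How should she run the addition, and how certain is success?**

She treats the O-ether in dry THF at −78 °C with 1.2 equivalents of LDA for 90 minutes, adds the ketone and allows 5 hours. A moderate yield is plausible. However, the evidence covers very few substrates, and in other ring systems, such as quinolones, apparently N-protected material may still add. She should verify both selectivity and adduct formation on the trial portion before committing the rest.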